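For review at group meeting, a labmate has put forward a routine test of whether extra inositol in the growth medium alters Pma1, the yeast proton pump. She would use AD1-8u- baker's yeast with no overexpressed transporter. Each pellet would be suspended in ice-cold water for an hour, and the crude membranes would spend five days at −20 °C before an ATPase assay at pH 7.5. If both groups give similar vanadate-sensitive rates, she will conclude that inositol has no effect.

That conclusion would not follow. In crude membranes of this strain, the hour of starvation and the frozen storage together make Pma1 undetectable at pH 7.5. Some vanadate-sensitive background survives, so matching rates could look convincing while saying nothing about the pump.

She should break the cells immediately after harvest and assay the membranes that day, unfrozen. Replicate wells should hold 3–10 µg of protein for 60 minutes at 30 °C. Pma1 activity is the rate with 40 µM oligomycin minus the rate with oligomycin plus 400 µM vanadate.

"Can I count on that working?" she asks. "What if I still get next to nothing?"

She can count on it to avoid both handling losses, although it cannot make up for a poor preparation. If the signal falls within replicate scatter, she should record it as undetectable and check cell breakage and membrane recovery. After that, the first thing to try is pH 6–6.5, which is closer to Pma1's optimum but is not a guaranteed rescue. She should start with fresh membranes at pH 7.5 and compare the inositol groups once the untreated culture gives a clear signal.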